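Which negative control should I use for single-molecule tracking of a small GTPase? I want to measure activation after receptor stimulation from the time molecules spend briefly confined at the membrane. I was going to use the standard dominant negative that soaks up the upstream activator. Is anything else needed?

Test that control first. In EGF-stimulated SW48 cells, dominant-negative KRAS S17N is confined more than wild-type or oncogenic KRAS, so using it as a baseline hides activation. I suspect it gets held up on SOS1, its frequently confined activator.

Labs don't all get the same answer, and your protein may be fine. Track your mutant, wild-type and an active mutant at matched expression in starved cells, before and after stimulation. If yours clearly exceeds unstimulated wild-type, switch to starved wild-type, unstimulated or receptor-blocked, and verify GTP loading by pull-down.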